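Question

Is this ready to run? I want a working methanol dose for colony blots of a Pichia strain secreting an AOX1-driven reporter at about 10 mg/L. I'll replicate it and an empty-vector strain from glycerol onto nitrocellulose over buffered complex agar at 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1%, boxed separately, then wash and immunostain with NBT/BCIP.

Best answer

Whenever a series starts from "off", I ask whether leftover activity could be large enough to matter. It can be in trypanosome labelling, where incorporation sometimes outlasts the dilution meant to end it and hides early protein loss.

On these blots, the trouble takes a big producer. A gram-per-litre strain can stain fully without methanol, probably because even a fraction of its output saturates the colour. Yours makes about a hundredth as much, which puts it among the weak secretors for which titration works.

Run it as written. Expect roughly background at 0.01%, speckles near 0.05% and clear staining by 0.2%. Develop the membranes equally and take the lowest dose giving solid patches, probably 0.2–0.3%.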